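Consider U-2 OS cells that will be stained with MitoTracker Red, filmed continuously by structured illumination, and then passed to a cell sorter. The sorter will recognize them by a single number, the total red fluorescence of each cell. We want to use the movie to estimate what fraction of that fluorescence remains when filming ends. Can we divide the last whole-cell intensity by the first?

Let M(t) be the summed fluorescence from mitochondria at frame t, and O(t) the summed fluorescence from everywhere else in the cell. After background subtraction, a cell outline yields

W(t) = M(t) + O(t).

With 0.5 μM MitoTracker Red in these cells under this illumination, signal appears in the endoplasmic reticulum and O grows relative to M. The mitochondrial share, f = M/W, therefore falls. Since

W(t)/W(0) = [M(t)/M(0)] × [f(0)/f(t)],

whole-cell retention exceeds mitochondrial retention. Anyone judging dyes for imaging mitochondria would need to measure within them.

Here the quantity wanted is the total that a sorter responds to, which is M + O. Reassigning any amount of fluorescence x between compartments gives (M − x) + (O + x) = W. It makes no difference whether the outside dye was there from loading or arrived during exposure.

The proposed ratio is thus the right one. Outline each cell, subtract background, sum its pixels in the first and last frames, and report W(last)/W(0).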